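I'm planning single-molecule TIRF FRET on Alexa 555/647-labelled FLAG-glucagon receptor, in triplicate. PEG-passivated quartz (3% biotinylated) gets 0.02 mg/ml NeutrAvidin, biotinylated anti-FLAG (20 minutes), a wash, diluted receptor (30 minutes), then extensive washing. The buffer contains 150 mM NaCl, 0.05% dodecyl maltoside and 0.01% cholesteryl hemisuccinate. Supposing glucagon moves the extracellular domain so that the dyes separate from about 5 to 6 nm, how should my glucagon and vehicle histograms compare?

The expected change follows from the Förster radius of Alexa 555/647, roughly 5.1 nm. A separation of 5 nm gives an efficiency near 0.53, and 6 nm gives about 0.27. This is the sensitive part of the curve, and the difference exceeds a typical single-molecule peak's standard deviation of roughly 0.1.

If the experiment nevertheless gave a reproducible but false absence of movement, which step could be responsible? Clean buffer images, single-step bleaching and agreeing triplicates would not show how the molecules were attached. Receptor micelles stuck directly to the slide could pass all those checks while their extracellular domains were pinned or inaccessible to glucagon.

To hide a shift this large, adsorbed molecules would have to make up much of the accepted population. A contribution of 5 to 10% would only leave a small unresponsive shoulder. Here, PEG resists adsorption, the receptor is dilute, and extensive washing removes weakly held material while the antibody retains its target. The dodecyl maltoside is also about five times its critical micelle concentration, keeping the hydrophobic surfaces covered. Dominant adsorption would therefore require a defective coating or aggregated receptor, and nothing described suggests either. A channel lacking anti-FLAG would check this cheaply and should show only a small fraction of the usual spots.

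The glucagon histogram should therefore shift to lower FRET, from about 0.5 with vehicle to about 0.3 at saturating peptide, after correction for leakage and relative detection efficiency. Glucagon should remain in the imaging buffer, and donor-only molecules near zero should be excluded. If occupancy or conversion is incomplete, the likely result is a growing population near 0.3 at the expense of that near 0.5, or an intermediate peak if exchange is faster than the camera frames.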